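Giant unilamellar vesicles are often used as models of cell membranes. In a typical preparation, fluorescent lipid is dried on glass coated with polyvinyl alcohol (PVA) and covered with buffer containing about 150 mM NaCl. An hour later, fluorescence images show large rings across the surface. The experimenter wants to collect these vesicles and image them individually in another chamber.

Deposit little lipid, and harvest by pipetting gently just above the film, without tapping. This follows from how the rings arise.

A ring is an optical section through either a sphere or a dome. In low salt, vesicles grow as separate, closed spheres, which a tap frees. In physiological salt, they grow as crowded hemispheres attached to the PVA, so a tap releases neighbors together as clusters. Focusing on the film and then a few micrometers higher distinguishes the shapes.

Single vesicles therefore need room to grow apart, which means limiting lipid per area. Mass equals concentration times volume, so a starting load of 1.3 µg/cm² gives:

Volume (µl) = 1.3 × area (cm²) ÷ concentration (mg/ml).

The domes must then detach intact. Sonication yields smaller vesicles with tubules and debris, so use mild flow, moving 200 µl up and down in 1 ml of buffer.

This reasoning rests on qualitative DOPC imaging, and how salt acts is unproven. Check for single vesicles after transfer, and lower the load if clusters remain.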